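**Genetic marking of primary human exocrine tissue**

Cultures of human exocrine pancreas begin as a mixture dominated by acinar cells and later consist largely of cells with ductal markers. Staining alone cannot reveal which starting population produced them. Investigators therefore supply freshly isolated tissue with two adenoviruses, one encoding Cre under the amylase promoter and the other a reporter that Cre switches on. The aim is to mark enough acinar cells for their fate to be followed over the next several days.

The driver promoter belongs to the very programme that these cells abandon in warm culture. Lengthening virus exposure at 37°C therefore uses up the period in which Cre can be made. At 4°C, differentiation is maintained and adenoviral transduction remains possible. Accordingly, incubate tissue and vectors together in the cold for a full night, remove free virus, and only then transfer to 37°C, scoring about five days later. Labelling can approach three cells in ten. Because confirmation is sparse, verify the gain against a warm overnight sample from the same pancreas.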